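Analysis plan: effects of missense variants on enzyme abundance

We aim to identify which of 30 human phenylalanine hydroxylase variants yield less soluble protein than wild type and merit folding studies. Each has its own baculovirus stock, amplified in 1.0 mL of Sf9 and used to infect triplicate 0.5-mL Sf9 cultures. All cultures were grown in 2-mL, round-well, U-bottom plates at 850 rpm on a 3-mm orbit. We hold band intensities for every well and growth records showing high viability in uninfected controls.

Variant-to-wild-type ratios will be calculated only from cultures shown to stay suspended. The existing intensities will be treated as provisional, because this format needs about 1,200 rpm. Infected Sf9 swell and sink faster than the uninfected controls, so at 850 rpm a poorly suspended culture could pass for a folding defect.

1. We will regenerate the stocks and repeat expression at 1,200 rpm. Repeating expression alone would carry forward any unevenness introduced during amplification. Plates will have breathable seals and spend at most four days at 27 °C and about 70% humidity.
2. Because that speed comes from a single laboratory, we will verify it on visibly swollen cells at both volumes. Immediately after stopping, we will inspect for sediment, sample the upper liquid, resuspend and sample again. Acceptance requires no sediment, no rise in cell count, preserved viability and a dry seal.
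3. Wild-type titer and yield will be checked against flask cultures.
4. We will then divide each variant's mean intensity by the wild-type mean on its plate, and advance variants that are consistently low.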